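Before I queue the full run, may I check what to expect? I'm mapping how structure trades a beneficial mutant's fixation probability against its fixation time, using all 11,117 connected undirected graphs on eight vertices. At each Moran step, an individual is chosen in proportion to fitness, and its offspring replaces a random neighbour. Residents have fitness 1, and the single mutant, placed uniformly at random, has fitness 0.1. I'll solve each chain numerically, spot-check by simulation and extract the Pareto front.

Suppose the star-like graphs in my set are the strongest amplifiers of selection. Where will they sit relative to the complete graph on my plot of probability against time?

As written, they'll sit at lower fixation probability than the complete graph, and at longer fixation time. That's because a fitness of 0.1 against residents at 1 makes your mutant strongly deleterious. I suspect you meant a selective advantage of 0.1, which is a fitness of 1.1.

Let me put numbers on it. On the complete graph, the fixation probability is (1 − 1/r)/(1 − 1/r⁸). At r = 0.1, that's about 9 × 10⁻⁸, against 0.125 for a neutral mutant. An amplifier strengthens selection in both directions, so the star purges this mutant even more effectively, and I'd estimate its probability at roughly 10⁻¹⁰. The rare runs that do fix will still be slow, because most steps just have a leaf replacing the hub, and spreading between leaves has to pass through that hub.

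Would using a single fitness value mislead you anyway? Close rankings can shift with r, but a front labelled with its fitness is a valid result. What changes your answer is being on the wrong side of 1. The high-probability end of your front would favour suppressors, and your simulation checks would see essentially no fixations.

Set r = 1.1 before queuing, and check that the complete graph returns about 0.170. The star-like graphs should then sit at higher probability and longer conditional fixation time, which is the trade-off you're after.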